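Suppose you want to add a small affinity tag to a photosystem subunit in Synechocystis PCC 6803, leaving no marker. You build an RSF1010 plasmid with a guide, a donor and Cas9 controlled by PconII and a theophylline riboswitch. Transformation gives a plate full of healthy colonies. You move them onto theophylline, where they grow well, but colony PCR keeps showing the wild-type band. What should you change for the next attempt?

Start with how much Cas9 you make after induction. Keeping expression low protects transformants, but you have roughly twenty chromosome copies to edit, and PconII can leave you short. Do not assume that a weak switch is tight, either. Riboswitch C is both weak and leaky.

Rebuild with Ptrc, its 5′ untranslated region, the constant region, riboswitch B and untagged Cas9, in that order. Copy the promoter and leader together, because their contributions have not been separated. You need no LacI or IPTG. Use donor arms of about 350 bp, and include PnrsB driving LVA-tagged MazF, since this plasmid otherwise persists.

Select without inducer. Suspend three fresh colonies separately to an OD730 of 0.2, and plate fivefold dilutions with and without 0.25 mM theophylline. After 10–14 days, screen green colonies for loss of the wild-type allele, restreaking mixed ones on inducer. Cure on nickel and confirm plasmid loss.

This advice rests on few loci, so run a control lacking Cas9 expression. If induction still kills little, suspect your guide or escape mutations.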